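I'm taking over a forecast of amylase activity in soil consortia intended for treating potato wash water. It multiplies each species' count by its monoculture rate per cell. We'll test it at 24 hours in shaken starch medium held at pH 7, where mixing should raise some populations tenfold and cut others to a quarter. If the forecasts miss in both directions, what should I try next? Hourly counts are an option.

Acid drift would normally be my first thought, but the pH is controlled. What stands out is that each species' conversion factor stays fixed even when its abundance rises tenfold or falls to a quarter. If the real response bends towards a plateau, a straight line through the origin and one measured point runs too high above that point and too low below it.

Amylase accumulation can bend like that. Mixtures dominated by expanding species would then appear inhibited, and those with declining species stimulated, and I'd fill the model with imaginary interactions. Integrating hourly counts wouldn't cure this, since it still assumes constant secretion.

The thing to replace is the fixed per-cell rate. I'll grow each species separately to final densities covering its solo and mixed counts, always with the same starting starch and 24-hour harvest. I'll fit V = un/(K + n), where n is density, u the plateau and K the half-saturation density, and see whether it beats a proportional line. Provided that supernatant rates add, the new forecast will sum those curves at the mixed counts. I'll score it against simply adding the monoculture activities, which will suffice if every species stays on its plateau.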